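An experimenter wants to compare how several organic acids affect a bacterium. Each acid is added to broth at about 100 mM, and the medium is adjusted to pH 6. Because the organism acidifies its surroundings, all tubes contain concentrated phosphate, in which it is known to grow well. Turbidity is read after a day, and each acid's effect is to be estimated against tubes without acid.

Every tube containing acid also contains strong buffer, so the acid is never observed by itself.

Write blank-corrected turbidity as Y(a,b) = G × A(a) × B(b) × J(a,b). Here G is growth in plain broth, A and B are the separate effects of acid and buffer, and J is their joint effect, which equals 1 when either is absent.

Good growth in buffer alone shows that B is near 1, but says nothing about J. Dividing by the acid-free control at the same buffer level gives R = A × J. Since J can be small enough to turn mild stimulation into severe inhibition, we must vary the buffer to isolate A.

1. Cross every acid and an acid-free control with 0, 10 and 50 mM phosphate, plus 100 mM if it might be needed. Include three independent cultures and uninoculated blanks.

2. Because pH also affects Y, adjust each complete medium, then measure pH after sterilization and gas equilibration, and after growth.

3. Calculate R at each level. A changing R suggests an interaction, which is tested by fitting turbidity against acid, buffer and their interaction. A log scale matches this derivation when readings are clearly positive.

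4. Calculate ionic strength, a possible cause, as I = ½Σcz², using every ion's molarity c and charge z, including counterions and titrant. Obtain dissociation from base/acid = 10^(pH − pKa). Charge is squared, so matching sodium does not match I. Model I separately, since acid and buffer largely determine it.

5. Because added salt might also strengthen inhibition, avoid topping up all tubes. Match each acid's I in separate sodium chloride controls, and test acid with sodium chloride replacing buffer at equal I.

6. Use the weakest buffer holding pH within 0.2–0.3 units, checking that neighboring levels agree. Otherwise, report each level with final pH.

Evidence about J is thin, its mechanism is unsettled and it varies with pH, so repeat the series for each new system.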